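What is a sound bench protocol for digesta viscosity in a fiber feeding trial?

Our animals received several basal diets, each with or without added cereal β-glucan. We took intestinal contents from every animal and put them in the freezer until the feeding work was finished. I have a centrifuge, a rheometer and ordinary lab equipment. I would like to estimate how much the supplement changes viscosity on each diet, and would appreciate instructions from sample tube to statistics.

Digesta that has been frozen can read almost as thin as water even when it holds plenty of β-glucan. The likely cause is aggregation that gentle thawing fails to reverse. Simply thawing, spinning and measuring therefore risks a false negative. Heat can bring the thickening out, so measure every sample with and without it.

1. Thaw and mix the digesta, and set some aside whole.
2. Spin the rest for 10 minutes at 12,000 × g and make two aliquots of supernatant.
3. **Heat one aliquot, sealed, at 80°C for 10 minutes. Include every control.** Mix and cool it, keeping its partner unheated.
4. Measure the pair under identical conditions, for example 129 s⁻¹ at 20°C. Pick a cone that can cope with a rise of a hundredfold or more.
5. Report both readings. Within each basal diet, subtract heated control viscosity from heated supplemented viscosity. Expect controls to about double, which is why an unheated baseline would exaggerate the effect.
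6. Analyze log-transformed values, or fit a gamma model with a log link, to accommodate the spread.

The evidence is thin and the mechanism unproven, so three checks are sensible, although they are themselves untested. Before the main run, use the reserved digesta to compare heating before and after centrifugation, then stick to one order. Spinning first may discard aggregates, whereas heating first may extract polymer that never dissolved in the gut. If fresh material is available, read it before freezing and divide its later readings by that value to estimate recovery. Finally, add lichenase to a heated, cooled aliquot. A drop toward the control points to β-glucan.

Describe your result as recoverable thickening capacity, since physiological values call for fresh, unheated digesta. Supernatants leave out the contribution of insoluble particles, and the benefit of heating is unestablished for other fibers.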